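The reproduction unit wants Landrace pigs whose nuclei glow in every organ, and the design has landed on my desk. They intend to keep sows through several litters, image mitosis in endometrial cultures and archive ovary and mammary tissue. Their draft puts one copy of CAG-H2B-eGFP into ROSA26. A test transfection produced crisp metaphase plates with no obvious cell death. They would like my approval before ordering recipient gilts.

ROSA26 takes care of where the DNA lands, but it cannot make the protein harmless. With randomly integrated CAG-H2B-eGFP, apparently normal piglets can develop severe neurological disease by three to five months, probably through overexpression. Whether one copy at ROSA26 avoids this is untested, and these sows must last years.

I will recommend the design known to give healthy breeders: one ACTB allele carrying the reporter in its 3′ untranslated region. Getting about half the signal of a strong CAG line is fine for our ordinary fluorescence microscope.

We will transfect fetal fibroblasts with Cas9, a guide and a circular template containing the encephalomyocarditis virus internal ribosome entry site ahead of porcine H2B-eGFP, with about 1 kb of homology on either side. Actin keeps its coding sequence, stop and polyadenylation signal. The template must lack a promoter, its own polyadenylation signal, a selection marker and a cuttable guide site.

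After sorting on day four, we will genotype single-cell colonies from outside the arms and clone correctly joined heterozygotes. I want gait records well beyond month five, including offspring, before expansion. Archived paraffin sections will need anti-GFP antibody.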